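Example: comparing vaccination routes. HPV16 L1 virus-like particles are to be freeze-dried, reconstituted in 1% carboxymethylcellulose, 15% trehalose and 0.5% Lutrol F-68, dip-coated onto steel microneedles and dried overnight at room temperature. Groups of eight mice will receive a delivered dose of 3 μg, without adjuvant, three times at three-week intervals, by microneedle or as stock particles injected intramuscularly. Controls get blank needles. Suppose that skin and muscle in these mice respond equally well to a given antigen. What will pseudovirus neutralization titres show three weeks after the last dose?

Neutralizing antibodies recognize folded L1, and only the microneedle antigen is dried, so drying damage could masquerade as a route effect. However, it would have to destroy most of the epitopes to matter. The particles are stabilized by disulfide bonds, trehalose protects them as the coating dries, and even separated pentamers retain major neutralizing epitopes. Three 3 μg doses are also generous for such a strong immunogen, so a partial loss should barely shift the boosted response.

Both vaccinated groups should therefore have high, broadly comparable neutralization titres, roughly in the thousands or above, while mice given blank needles should have no detectable neutralizing activity.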